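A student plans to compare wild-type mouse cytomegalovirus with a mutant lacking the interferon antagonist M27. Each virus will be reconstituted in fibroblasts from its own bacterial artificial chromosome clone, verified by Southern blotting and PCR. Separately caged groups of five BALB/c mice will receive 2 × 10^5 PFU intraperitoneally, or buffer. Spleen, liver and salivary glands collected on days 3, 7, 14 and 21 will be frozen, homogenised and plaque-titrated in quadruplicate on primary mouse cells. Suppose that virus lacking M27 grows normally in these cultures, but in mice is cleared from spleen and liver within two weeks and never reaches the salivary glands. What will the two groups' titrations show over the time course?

Starting with the inoculum, I would ask whether wild-type virus could slip in and produce plaques that you credit to the mutant. It would have to enter a stock or pass between animals. Separate BAC clones leave no parental virus to purify away, the deletion cannot simply revert, and separate cages limit transmission. That makes contamination unlikely, and PCR on any unexpected late isolate would identify it.

From the peritoneum, virus reaches spleen and liver, then travels in blood cells to the salivary glands. Some goes to unsampled organs or becomes latent, so clearance here means loss of detectable infectious virus. After harvest, freezing destroys some infectivity, some stays with the debris, and concentrated liver homogenate can damage the monolayer. These losses could hide weak positives, but they apply to both viruses and should be small beside wild-type peak titres in susceptible BALB/c mice. Finally, the mutant grows normally in culture, so surviving mutant virus should register as plaques.

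You should therefore see wild-type virus in spleen and liver on days 3 and 7, declining to low or undetectable levels over days 14 to 21. Its salivary gland titres should be negligible at day 3, emerge around day 7 and be highest at days 14 to 21. The mutant will probably be detectable early in spleen and liver at lower titres, then fall below detection by day 14, with salivary glands negative throughout. Buffer controls should give no plaques. The clearest contrast will be in the late salivary glands.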